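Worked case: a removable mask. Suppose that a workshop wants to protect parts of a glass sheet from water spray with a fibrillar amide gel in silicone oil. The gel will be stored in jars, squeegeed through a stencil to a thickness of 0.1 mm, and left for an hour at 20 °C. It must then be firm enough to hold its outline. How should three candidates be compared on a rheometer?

Begin with the deformation that precedes recovery. Here it is enormous, since sliding one face of a 0.1 mm layer by just 1 mm gives 1000% strain. Whenever use is so severe, a test that stops once the material flows may measure a different kind of repair. Moderate yielding probably spares much of a network, which then reconnects, whereas severe breakage is hard to reverse. A candidate chosen after gentle yielding could therefore look resilient, yet wash out of shape after the squeegee.

The breaking strain cannot be chosen merely by finding where G″ exceeds G′. A fibrillar gel may meet that condition at 100% and heal almost entirely, while several hundred percent leaves it barely able to recover.

First sweep each candidate from 0.01% to 1000% at 1 Hz, and select a probe strain linear for all three. On fresh samples, step from 100% to 700% in increments of 100%, breaking for 3 minutes and probing for 30. Refer every recovery to the original modulus. Then confirm the two extremes on fresh loadings with matched timings, checking for slip and edge fracture. Favour the best performer at 700%, and extend the range if the sample stays in place, since that limit is only a starting point.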